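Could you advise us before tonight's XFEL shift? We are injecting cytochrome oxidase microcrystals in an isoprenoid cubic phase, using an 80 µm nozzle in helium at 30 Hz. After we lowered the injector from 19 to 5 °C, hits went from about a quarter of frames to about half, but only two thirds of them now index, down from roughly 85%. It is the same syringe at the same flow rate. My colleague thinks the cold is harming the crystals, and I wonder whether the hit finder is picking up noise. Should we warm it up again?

Stay cold for now. You were indexing about 21 frames per hundred collected and are now indexing about 33. The likeliest explanation is that the lipid has stiffened, so it leaves the nozzle wider and builds into lumps instead of breaking away under the pulses. A thicker target gives more hits, including more with several crystals. I would check that in this order.

Start with the phase. Some isoprenoid lipids remain cubic to around 0 °C, but verify yours. Sharp wide-angle rings would mean ice or crystallized lipid, and my explanation would no longer apply. A broad band near 4.6 Å tells you the chains are fluid, although it cannot establish that the phase is cubic.

Next comes the most useful check. Record the interaction point at both temperatures while the beam is firing, as the difference looks smaller without it. Lumps vary a lot, so average several dozen diameters each time, then divide cold by warm to get r.

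If your crystals are randomly dispersed, your warm hit fraction H implies λ = −ln(1 − H), or 0.29 crystals per shot. Cold hits should be around 1 − exp(−rλ), which is 44% if the width doubles. Expect only loose agreement, and trust a short run tonight over the formula.

Then calculate the proportion of hits with just one crystal, −(1 − H)ln(1 − H)/H. At 50% hits that is 69%, so your two thirds is about right. I would pursue noise or damage if you fell far below it.

Look through the failed hits for superimposed lattices, and merge the same number of patterns from each temperature to compare resolution and signal-to-noise fairly.

Plan the remaining time and sample on one indexed frame in three. Try multi-lattice indexing before adding blank lipid, because single-crystal yield does not peak until roughly 63% hits.

This behavior has not been widely tested, so let your video decide, and repeat it if you change medium, pulse conditions or chamber atmosphere.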